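Dear colleague,

Whatever recognises a target by one property can lose it when that property changes.

Microscopists meet this when an overexpressed protein draws membranes into fine tubules. The dye DiI fills these poorly, probably because it distributes unevenly between membranes, so the protrusions seem fewer and shorter than they are.

RNA biologists meet it when their libraries accept only ends bearing one phosphate. In a Bacillus mutant, a cut leaving a hydroxyl stays unseen until the cell trims off two nucleotides, and is then mapped wrongly.

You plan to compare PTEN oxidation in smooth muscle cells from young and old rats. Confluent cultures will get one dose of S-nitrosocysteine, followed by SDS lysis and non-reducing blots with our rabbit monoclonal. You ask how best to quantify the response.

Your antibody is the selective step, and oxidized PTEN could be your unfilled tubule or uncaptured end. Missing it could erase an age difference.

We know that a common monoclonal responds weakly to S-nitrosocysteine-oxidized PTEN, probably because the epitope becomes inaccessible. Please avoid oxidized/(oxidized + reduced), which would read low. Normalize the reduced band to total protein and report its percentage loss against untreated cells of the same age. Then confirm that 20 mM DTT, but not 20 mM ascorbate, recovers it, using aliquots of one lysate beside a vehicle control, all kept dark for 30 minutes at 25°C.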